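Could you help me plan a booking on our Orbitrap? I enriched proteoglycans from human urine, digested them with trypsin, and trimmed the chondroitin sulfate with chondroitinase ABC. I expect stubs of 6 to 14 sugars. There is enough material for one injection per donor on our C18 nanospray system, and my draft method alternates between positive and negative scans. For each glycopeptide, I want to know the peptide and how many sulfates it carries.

Drop the negative scans, which sequence peptides poorly and take time from weak precursors. Sulfate falls off extensively during collisional fragmentation (HCD), but loss in gentle positive nanospray appears limited. Spray near 1.8 kV, identify the peptide by HCD, and count from the intact neutral monoisotopic mass M:

Sulfates = (M − peptide − 993.2809 − 379.1115k)/79.9568.

Here k counts disaccharides beyond the hexasaccharide, and the peptide mass includes other modifications and adducts. The evidence comes from one setup, so overlay precursors 79.9568 Da apart. If lighter ones exactly track heavier ones, soften the source and treat existing counts as minimums.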